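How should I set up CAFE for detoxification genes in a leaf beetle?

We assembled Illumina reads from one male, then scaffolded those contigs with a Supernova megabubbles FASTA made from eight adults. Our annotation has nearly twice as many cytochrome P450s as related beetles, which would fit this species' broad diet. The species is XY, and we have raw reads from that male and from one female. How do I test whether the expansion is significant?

Running CAFE now could report alleles as newly gained genes. Megabubbles output contains both haplotypes of phased regions, and scaffolding can carry both into an assembly built from clean contigs. Expect many or most complete BUSCOs to be falsely duplicated, with P450 counts inflated alongside them. Replacing the guide matters most.

1. Build the guide from one beetle, export with `--style=pseudohap2`, and use only one of the two files. Pooling probably worsens redundancy, and re-exporting a pool is an untested remedy.

2. Check that file for duplicated BUSCOs, half-depth regions and excess length. Compare its length, omitting scaffolds under 250 bp, with a k-mer estimate from one individual. Pooled reads can inflate the estimate, and matching flow cytometry is no validation because it includes unassembled repeats.

3. If extra allelic copies remain, run Purge Haplotigs and recheck. Then scaffold again.

4. Run BUSCO on all inputs and intermediates, old and new, to see where duplication enters. Copies occurring almost entirely in pairs suggest haplotypes. Score the annotations too, with one isoform per locus, since genome mode can understate duplication.

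5. Label BUSCOs as duplicated or single-copy according to the old assembly. Map raw reads to the nonredundant one and calculate each gene's mean depth, with and without alignments of mapping quality zero.

6. Divide the duplicated group's median depth by the single-copy group's. Near one indicates artifacts, while near two supports real copies collapsed in the smaller assembly. Use a one-sided Kolmogorov-Smirnov test for greater depth in the duplicated group.

7. Confirm that you can detect a twofold difference. X-linked genes should have half the autosomal depth in your male and equal depth in your female.

Finally, recount P450s in the rebuilt annotation, retaining copies supported by depth, and give those counts to CAFE.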